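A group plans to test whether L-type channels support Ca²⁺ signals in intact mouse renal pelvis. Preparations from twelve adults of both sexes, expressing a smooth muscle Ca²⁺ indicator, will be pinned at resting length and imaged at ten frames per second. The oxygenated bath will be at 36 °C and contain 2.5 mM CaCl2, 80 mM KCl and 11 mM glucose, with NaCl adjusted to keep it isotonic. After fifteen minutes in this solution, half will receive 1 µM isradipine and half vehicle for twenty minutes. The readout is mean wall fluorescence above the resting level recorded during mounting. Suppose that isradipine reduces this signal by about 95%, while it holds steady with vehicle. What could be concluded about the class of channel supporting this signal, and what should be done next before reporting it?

The natural reading is that L-type channels support the signal, so let's see whether anything else could give us such a large loss.

Membrane potential matters most. Assuming 140 mM intracellular potassium, its equilibrium potential is about 61 × log10(80/140) ≈ −15 mV. Even with 160 mM inside, we get 61 × log10(80/160) ≈ −18 mV, so the assumption hardly matters. We are holding the muscle strongly depolarised, where L-type channels can carry a sustained current and dihydropyridines bind especially well.

Could isradipine be acting on T-type channels? Micromolar dihydropyridines can inhibit them, which would matter if we were studying spontaneous pacemaking. But these channels inactivate within tens of milliseconds at such potentials, and we have waited fifteen minutes before adding the drug. They are very unlikely to sustain most of this signal.

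Could the drug be silencing pacemaker cells or nerves, with the muscle merely following? High potassium depolarises the muscle directly and suppresses propagated action potentials, so we don't depend on that input. Opening potassium channels wouldn't explain the loss either, since the membrane already sits near the potassium equilibrium potential.

Bleaching, rundown and solvent effects should also appear with vehicle, where the signal holds steady. Relaxation could shift the tissue, but in a pinned preparation averaged across the wall, that is a poor explanation for a return almost to resting fluorescence. Release from stores might amplify the signal, but it would still depend on the calcium entry we blocked.

We can therefore conclude, with high confidence, that the sustained, depolarisation-evoked Ca²⁺ signal in this smooth muscle depends predominantly on L-type channels. The 95% describes the fall in fluorescence rather than an exact share of calcium influx, and it doesn't identify the subtype or tell us what drives spontaneous activity.

No further experiment is needed for that claim. We should write it up as the response to 80 mM KCl, showing the drug and vehicle time courses with the animal as the unit of replication.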